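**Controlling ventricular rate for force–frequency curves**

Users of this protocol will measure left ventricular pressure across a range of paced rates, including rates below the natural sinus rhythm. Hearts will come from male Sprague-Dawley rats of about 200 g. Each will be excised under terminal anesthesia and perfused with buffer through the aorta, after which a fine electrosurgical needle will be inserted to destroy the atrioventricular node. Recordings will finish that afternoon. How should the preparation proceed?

Use the needle as planned. It is a concern during survival surgery in rats of this sex, strain and size, where a needle embedded at 20–25 W often sticks and causes fatal blood loss. That work calls for a blunt surface tip and a local pilot, as laboratories have had differing results. Here the heart is already out of the body and supplied from a reservoir, so there is no animal left to bleed.

1. Warm and oxygenate the buffer, clear the lines of bubbles, and calibrate the pressure transducer. Air in the coronary vessels damages the muscle.
2. Excise the heart under the approved anesthetic protocol and cannulate the aorta promptly to limit ischemia. Keep the cannula above the aortic valve so that buffer enters the coronary arteries.
3. Place a fluid-filled balloon in the left ventricle and set its resting pressure. Leave the volume fixed afterward, because stretch alters force independently of rate.
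4. Attach recording and ventricular pacing electrodes, and let the preparation settle at 37 °C. Temperature drift changes both rhythm and contraction.
5. Expose the nodal region through the right atrium, insert the needle, and apply a brief burst at the rig's usual setting. A small lesion spares the ventricular muscle you intend to measure.
6. Look for atrial activity that is independent of a slower ventricular rhythm. This shows that sinus beats will no longer override slow pacing.
7. Pace through the chosen rates, staying above the ventricular escape rate so that the stimulator controls every beat. Wait for pressure to stabilize at each step before recording.
8. Return to the starting rate at the end, so that gradual decline of the preparation can be separated from the effect of frequency.

Keep the standard needle on the rig and collect the curves in the normal way.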